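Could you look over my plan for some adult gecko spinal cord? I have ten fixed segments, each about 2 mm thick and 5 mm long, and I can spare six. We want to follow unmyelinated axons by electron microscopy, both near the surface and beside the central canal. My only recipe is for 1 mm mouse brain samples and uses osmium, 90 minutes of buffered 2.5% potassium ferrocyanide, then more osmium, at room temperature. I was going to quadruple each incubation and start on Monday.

Quadrupling is the standard adjustment for osmium, but it overlooks how ferrocyanide can wash that stain out, surface first. Short baths risk undertreating your canal region, while very long ones can disintegrate tissue. Safe limits vary between labs, though 17–22 hours with osmium afterwards can suit 2 mm brain.

Use one spare to verify that osmium reaches the middle. Give the other five 1.5, 6, 12, 18 and 24 hours of ferrocyanide respectively, leaving later steps alike. Compare outer and central axons by electron microscopy, and pick the briefest bath that resolves both.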